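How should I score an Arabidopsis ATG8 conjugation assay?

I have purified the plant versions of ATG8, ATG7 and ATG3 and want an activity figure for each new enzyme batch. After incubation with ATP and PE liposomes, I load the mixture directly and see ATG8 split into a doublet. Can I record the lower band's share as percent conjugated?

That could overstate activity. ATG7 makes a soluble AMPylated intermediate which, for LC3B, can co-migrate with the lipidated form. Whether your plant protein does likewise needs checking.

Before adding detergent, sediment the liposomes (about 180,000 × g, 30 minutes), then run equal proportions of pellet and supernatant. Record 100 × lower pellet band / total ATG8 across both lanes.

Process a reaction lacking ATG3 alongside. An ATP-dependent lower band in its supernatant indicates the intermediate. Leaving out ATP alone would miss the problem, because neither product could form.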